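Change one amino acid in a reconstructed ancestral enzyme, and it gains its descendant's activity. Try another reconstruction, and it works again. Yet that change may really have arisen much later, in several lineages. Reconstructions from one sparse collection of sequences can all misdate it, and it takes denser sampling to reveal this.

Answers that inherit the same bias will agree.

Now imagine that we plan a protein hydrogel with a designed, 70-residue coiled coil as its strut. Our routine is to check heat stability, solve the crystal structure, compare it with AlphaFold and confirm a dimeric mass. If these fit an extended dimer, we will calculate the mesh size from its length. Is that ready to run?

Look at who is voting. Like the two reconstructions, crystal and prediction can lean the same wrong way, though here probably because different helix packings have similar energies. Mass accepts any shape with two chains. For a designed sequence this is a suspicion only, but our struts could be half the assumed length.

So we need one addition, because two hairpins forming a four-helix bundle could pass that whole routine. Run size-exclusion-coupled small-angle X-ray scattering on the dimer, and measure length and cross-sectional radius. Around 105 Å and 8–9 Å supports our design. Around half that length and 10–14 Å means that we should model hairpins before calculating any mesh.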